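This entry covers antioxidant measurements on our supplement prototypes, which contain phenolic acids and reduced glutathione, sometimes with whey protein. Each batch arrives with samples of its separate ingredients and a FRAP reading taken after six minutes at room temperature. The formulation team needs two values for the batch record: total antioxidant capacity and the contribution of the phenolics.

Do not record the untreated FRAP result as either value. A thiol with almost no response of its own can roughly double a phenol's signal at a 2:1 molar ratio, and certain pairs approach fivefold. Counting one or two extra electrons per thiol tends to underestimate this bias, which is no proof of biological synergy.

1. Assay the ingredients separately and together at several ratios, matching final concentrations so that dilution cannot explain a difference. Calculate percent deviation as 100 × (mixture − sum)/sum. Expect the worst relative errors in phenol-poor batches.
2. Measure the total by CUPRAC, because it is additive to about 5%, whereas ABTS can err by a third either way. Mix 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample. Wait 30 minutes and read at 450 nm.
3. Measure phenolics by adding mercury(II) acetate before the reagent, which removes both the thiol's signal and the interaction. Per mole of thiol, use 2.5 moles for FRAP, 5 for CUPRAC or 10 for ABTS. Mercury is highly toxic, so wear protection and use the hazardous-waste container.
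4. If thiol content is unknown, try a series of doses and select the plateau where solutions stay clear. FRAP reads high below one equivalent through incomplete masking, and above 2.5 through turbidity.
5. Validate the masking. The blank must be unchanged, and a masked standard mixture should agree with its phenol alone within about 10%.
6. For whey batches, omit mercury, which does not improve additivity with proteins. Run CUPRAC with pH 7 urea buffer instead of ammonium acetate to prevent precipitation. Expect deviations usually under 10%, occasionally nearer 20%. FRAP's additivity with proteins is unverified.
7. Repeat step 1 whenever ingredients, timing or temperature change, because these figures rest on only a few pure compounds.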